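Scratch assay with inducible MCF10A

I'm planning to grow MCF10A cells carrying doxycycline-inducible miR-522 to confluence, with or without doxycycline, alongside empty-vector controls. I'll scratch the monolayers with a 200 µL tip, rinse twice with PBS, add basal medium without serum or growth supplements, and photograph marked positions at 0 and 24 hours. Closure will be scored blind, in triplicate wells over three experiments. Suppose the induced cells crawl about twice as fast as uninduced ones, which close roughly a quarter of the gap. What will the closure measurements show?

The area covered in a scratch assay depends on how far the two edges advance. If uninduced cells close a quarter of the gap in 24 hours, each edge moves an eighth of the starting width. Doubling that speed moves each edge a quarter of the width, so the wound stays open and the measurement does not saturate.

A change in proliferation caused by miR-522 could add to or subtract from this advance. To create or erase a twofold difference, however, it would have to alter coverage by about a quarter of the wound within one day. MCF10A cells are contact-inhibited and depend strongly on EGF and other supplements to divide. Starting from confluence, rinsing twice and moving to unsupplemented medium should leave little division in either group. Some cells already committed to the cycle will finish it, but their contribution should be small, and growing both groups to confluence limits differences in starting density.

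Withdrawing supplements also slows migration, which could compress the comparison if the sheets barely moved. The stated quarter closure shows that they move enough to measure, and the twofold speed difference already allows for the conditions.

The induced wells should therefore show roughly 50% closure at 24 hours, against about 25% in uninduced wells, leaving about half and three quarters of the gap open, respectively. Empty-vector wells should sit near 25% with or without doxycycline. The difference will mainly reflect faster movement.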